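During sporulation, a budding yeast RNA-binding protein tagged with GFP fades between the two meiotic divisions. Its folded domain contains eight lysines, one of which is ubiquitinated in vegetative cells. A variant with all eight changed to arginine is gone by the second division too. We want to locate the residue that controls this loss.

Ordinarily we would drop this domain, but that assumes seven substitutions cannot cancel the benefit of the eighth. Final signal equals starting amount multiplied by the fraction surviving. One substitution may improve survival while the others reduce either factor, possibly by disturbing folding. Absent signal thus cannot show that all eight lysines are dispensable. To remove the competing effects, mutate the ubiquitinated lysine alone, then other singles or pairs as needed. To check the starting amount, compare fluorescence with wild type before fading begins. Dimness weakens a negative result, but normal brightness does not secure it.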